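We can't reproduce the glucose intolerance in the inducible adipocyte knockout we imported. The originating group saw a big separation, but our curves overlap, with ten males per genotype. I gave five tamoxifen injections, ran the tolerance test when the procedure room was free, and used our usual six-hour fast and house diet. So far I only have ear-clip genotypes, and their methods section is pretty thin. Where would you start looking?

I'd start by confirming that the gene is gone from fat, because ear clips only show that the mice carry the alleles. Check inguinal and gonadal depots by deletion PCR, qPCR within the floxed exon and ideally a western. Use floated adipocytes if possible, since stromal cells dilute the knockout. If deletion is poor, induce again with fresh, fully dissolved tamoxifen, typically 75 to 100 mg/kg daily for five days.

If deletion is good, diet and timing are next. Many adipocyte phenotypes only appear after eight to twelve weeks of high-fat feeding, and tamoxifen itself disturbs fat for weeks. Ask the originating group for their diet, tamoxifen regimen, interval before testing, age, sex, fast length, glucose dose and route, and housing temperature. Get their raw curves too, to see whether your knockouts look healthier or your controls look worse.

For the repeat, use tamoxifen-treated Cre-negative littermates, allow a fixed four to six weeks of washout, and book the room for the same hour each time. Failing their protocol, fast from 7 am and give 2 g/kg glucose intraperitoneally on chow, or 1 g/kg on high fat.

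Ten per genotype should reveal a large effect. If matched conditions still give nothing, compare substrain and consider microbiota, and measure insulin, since compensation can hide resistance behind normal glucose curves.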